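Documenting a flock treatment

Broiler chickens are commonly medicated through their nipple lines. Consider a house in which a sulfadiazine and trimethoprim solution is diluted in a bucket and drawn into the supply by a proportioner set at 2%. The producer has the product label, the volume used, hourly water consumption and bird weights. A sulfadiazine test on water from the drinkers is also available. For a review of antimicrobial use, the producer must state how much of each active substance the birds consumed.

These records show how much product left the bucket, but consumption of each substance requires its own assay at the nipples. A 2% setting makes the bucket fifty times stronger than the drinking water, and the less soluble ingredient may not stay dissolved. Trimethoprim delivery can fall more than tenfold short while a sulfonamide arrives as intended, even from a freshly mixed, even-looking stock. Evidence for losses this large comes from a different product and installation, so measure what happens in this house.

1. Collect water from the bucket and several nipples before each refill and roughly 1, 4, 8 and 12 hours later.
2. Assay both substances and express each as a fraction of its target. If one stays low, compare bucket and nipple results to locate the loss.
3. For each substance, multiply nipple concentration (mg/L) by intake (L/kg) in each interval, and add the intervals over the day.

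Enter any unassayed substance as "not determined", footnoting its nominal dose as a possible large overestimate. Where delivery is poor, try a weaker stock at a higher pump setting and test again.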